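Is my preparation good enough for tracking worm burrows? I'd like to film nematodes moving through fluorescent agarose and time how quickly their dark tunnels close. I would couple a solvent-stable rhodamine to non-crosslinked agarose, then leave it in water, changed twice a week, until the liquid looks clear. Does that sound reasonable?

Washing until clear is customary, but slowly escaping dye also gives clear washes. FAM-labeled agarose can hold unbound dye for weeks this way. Your rhodamine might too, making open tunnels glow.

Photobleach spots in recast gel under your worm medium. They should stay dark while a control spiked with free dye recovers. If yours refill, dissolve the agarose in DMSO, precipitate with acetone and soak in acetone overnight. That works for aminooxy-FAM and aminooxy-CF633 on periodate-activated agarose, but your label needs retesting afterward. Use the simplest wash that passes.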